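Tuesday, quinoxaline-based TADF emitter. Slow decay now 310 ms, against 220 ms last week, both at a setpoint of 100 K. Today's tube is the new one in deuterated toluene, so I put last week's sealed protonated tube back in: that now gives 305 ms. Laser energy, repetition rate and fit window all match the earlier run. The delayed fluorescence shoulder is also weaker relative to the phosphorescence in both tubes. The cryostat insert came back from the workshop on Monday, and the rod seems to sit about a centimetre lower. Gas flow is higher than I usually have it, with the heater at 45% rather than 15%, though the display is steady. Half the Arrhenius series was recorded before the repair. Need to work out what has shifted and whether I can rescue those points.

The sample is most likely colder than it was at the same setpoint last week. The longer decay and weaker delayed fluorescence both fit slower reverse intersystem crossing, and 305 against 310 ms leaves little room for an isotope effect. Either the lower position puts the tube nearer the cold inlet, or the higher flow cools it while the heater holds the sensor at 100 K. The workshop may also have moved the sensor, so I'll ask.

Before adjusting anything, I'll record today's height and flow. Then, with the protonated tube, I'll reduce the flow until the heater is near 15%, wait twenty minutes and remeasure, then raise the rod a centimetre and repeat. Whichever step brings back 220 ms identifies the cause. A calibrated sensor in a dummy tube will give the true temperature in both configurations, since last week's could also be wrong.

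The old points are probably recoverable. I'll measure that tube's lifetime against true temperature and use the curve to reassign them, checking against the delayed fluorescence to phosphorescence ratio. The offset probably varies with temperature, and points reassigned this way aren't independent evidence for the barrier, so directly calibrating the restored configuration is better if I can reproduce it. Otherwise, I'll fit only the new calibrated series, staying below toluene's glass transition near 117 K.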